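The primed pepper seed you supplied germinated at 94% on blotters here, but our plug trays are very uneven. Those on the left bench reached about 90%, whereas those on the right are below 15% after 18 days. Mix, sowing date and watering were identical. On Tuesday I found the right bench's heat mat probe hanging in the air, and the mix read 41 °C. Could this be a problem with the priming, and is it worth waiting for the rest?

Priming is very unlikely to be the problem, as the same seed gave 90% on the left bench. With its probe in the air, the mat overheated the mix, and pepper germinates poorly above about 35 °C. I would resow now if you have a deadline, because many seeds will have died if they spent long at 41 °C.

1. Bury and secure the probe at seed depth in a central cell, set it to 26 to 28 °C, and check several cells with a separate thermometer, including in the afternoon.
2. Recover about 50 ungerminated seeds from across the bench. Mushy ones are dead. Rinse the firm ones and put them on damp blotters at 25 °C, beside some unused seed.
3. Keep the trays moist, but not wet, for seven to ten days. Seed that was only inhibited by heat should show roots on the blotters within about a week, with emergence in the trays a few days later.
4. If most of the 50 germinate, keep the trays as a later batch. If few do, discard them and use fresh mix.

Check the roots of the seedlings that did emerge, and discard any that are brown or stubby. Run the corrected mat for a full day before putting new trays on it.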